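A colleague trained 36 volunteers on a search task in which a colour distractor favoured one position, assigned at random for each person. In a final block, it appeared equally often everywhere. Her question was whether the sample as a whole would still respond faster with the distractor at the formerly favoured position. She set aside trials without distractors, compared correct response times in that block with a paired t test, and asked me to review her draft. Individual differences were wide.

The omitted trials and the wide spread would concern me in a paper claiming that people who retain more learning also have, say, better memory. A person's suppression score partly reflects how much distractors capture their attention. That claim would need distractor-absent trials to adjust for capture, along with reliability estimates with and without bivariate outliers.

Her claim, however, is about the sample as a whole. Each volunteer is compared with themselves, and nobody's score is related to another ability. Subtracting a person's distractor-absent mean from both conditions would leave their difference exactly as it was. The spread between volunteers already enters the standard error, and the test does not require them to keep a stable rank order. Random assignment of the favoured position also guards against one part of the screen simply being easier to ignore.

The paired test is appropriate. I recommended the routine look at the distribution of differences and at error rates, followed by reporting the mean advantage with its 95% interval. Her analysis can stand.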